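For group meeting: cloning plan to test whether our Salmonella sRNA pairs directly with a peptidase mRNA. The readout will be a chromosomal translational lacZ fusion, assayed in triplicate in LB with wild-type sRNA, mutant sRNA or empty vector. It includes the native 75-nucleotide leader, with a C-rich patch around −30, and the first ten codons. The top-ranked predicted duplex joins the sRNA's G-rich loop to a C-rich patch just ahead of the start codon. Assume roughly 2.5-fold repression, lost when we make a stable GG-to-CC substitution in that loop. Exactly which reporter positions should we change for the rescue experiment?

The obvious move is to change the two cytosines opposite the mutated guanines in the top-ranked duplex to GG. But losing repression with a stable sRNA mutant only implicates the loop. It doesn't tell me where that loop lands, and this leader offers two C-rich patches.

Pairing just ahead of the start codon would readily block the ribosome. Can I dismiss the patch around −30 as too far upstream? I don't think so. It lies near the edge of the initiating ribosome's footprint, and C-rich or CA-rich leader sequences can act as translational enhancers that sRNAs silence. Prediction scores are weak at distinguishing short, similar matches, especially without accounting for folding and Hfq. The loop could use either patch, or both.

If only the upstream patch matters, a proximal substitution would fail to rescue and I might wrongly reject direct pairing. If either suffices, wild-type sRNA would still repress a single mutant through the untouched patch. If both are needed, each single change would rescue poorly. Changing both covers all three cases. Triplicates should resolve a 2.5-fold effect, and the fusion retains both candidates, so the assay itself seems adequate. However, new GG pairs could alter ribosome binding or weaken an enhancer, so I need each reporter's own empty-vector baseline.

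I can't give nucleotide numbers without the sequences. I would align the loop antiparallel to each patch separately and change CC to GG at the two positions facing the substituted guanines, both near −30 and just before the start codon, sparing the Shine-Dalgarno sequence and the start codon itself. I would build that double-site reporter alongside the two single-site versions and test each with all three plasmids. I consider upstream involvement a real possibility, though far from certain. If pairing is direct, I expect the double-site reporter to escape wild-type sRNA and regain repression by the mutant, with the singles showing which patch contributes.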